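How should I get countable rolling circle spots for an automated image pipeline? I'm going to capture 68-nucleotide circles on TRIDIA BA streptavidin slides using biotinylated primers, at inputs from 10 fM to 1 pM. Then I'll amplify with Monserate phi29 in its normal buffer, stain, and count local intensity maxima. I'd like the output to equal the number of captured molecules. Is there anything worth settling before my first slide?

Most people would start by tuning the detection threshold, then add compaction oligos to tighten the spots. Neither is a dependable fix. On these slides, products made in normal buffer can spread into weak, uneven shapes with several maxima. A high threshold loses them, and a low one splits them. Compaction oligos do shrink them, but can leave you well short on spots.

Put 15% PEG 4000 in the reaction instead. Use 40 µl of phi29 buffer containing the PEG, 0.25 mM dNTPs and 8 units of enzyme, for two hours at 37 °C. With your slides, enzyme and circles, that gives brighter, rounder and more numerous spots, close to one per captured circle. Exactly why it works is still open.

Run a well without PEG too, and view both sets of raw images at the same settings. Your input range is fine, but a linear response won't expose a constant undercount. Measure input and unbound circles by digital PCR spanning the ligation junction, and accept the pipeline once its whole-well totals match the difference.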